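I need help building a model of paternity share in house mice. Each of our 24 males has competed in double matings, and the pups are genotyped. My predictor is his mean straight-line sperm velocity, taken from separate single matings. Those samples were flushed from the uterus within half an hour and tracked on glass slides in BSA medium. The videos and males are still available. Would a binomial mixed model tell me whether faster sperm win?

That model is reasonable, but your predictor may largely measure stickiness. Despite BSA, expect most fresh ejaculated mouse sperm to attach headfirst to glass. With a fraction f anchored throughout, mean velocity shrinks to roughly (1 − f) times the free value. Check your videos for fixed heads with beating tails. If they are common, remeasure, because filtering leaves a possibly biased remnant. Try a dried film of 0.5–1% agarose on both glass faces, and validate it against bare glass using fresh ejaculates. Require about 10% attachment or less with normal beating, then model velocities from unattached tracks.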